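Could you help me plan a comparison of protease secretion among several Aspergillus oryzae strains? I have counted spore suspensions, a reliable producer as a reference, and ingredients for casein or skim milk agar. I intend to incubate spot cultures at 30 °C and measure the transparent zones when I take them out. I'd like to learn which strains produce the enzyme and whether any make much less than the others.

A. oryzae colonies grow across the zones their proteases clear at 30 °C. A reading taken straight from the incubator can therefore make a producer look feeble or inactive, so I would chill the plates before scoring.

Replace the sodium nitrate in Czapek-Dox agar with 1% skim milk. Choose this over casein, on which a weak strain may leave no halo. Apply 1,000 conidia per spot, including your reference, and allow 3 days at 30 °C. Outline the colonies, move all plates to 4 °C for 7 days, and then record the diameters of both colony and clearing.

Expect a qualitative separation of related strains whose activities differ severalfold. Finer resolution isn't established, and neither is any advantage of this schedule over earlier reading or other lengths of refrigeration. Extra measurements on days 2 and 3, with replicates and uninoculated plates, will tell you whether your strains benefit.

If any halo becomes readable only after chilling, keep the same hold for all strains. Confirm the negatives and differences that matter by assaying culture supernatants.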